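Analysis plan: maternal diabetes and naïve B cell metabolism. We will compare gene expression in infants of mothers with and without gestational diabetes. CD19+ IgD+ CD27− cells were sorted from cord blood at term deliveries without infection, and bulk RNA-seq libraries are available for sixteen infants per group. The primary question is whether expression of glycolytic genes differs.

A hasty comparison can mistake unequal memory cell contamination for altered naïve cells. That risk arises in donors with substantial memory populations, where restaining the same markers proves nothing about identity and receptor mutations need checking. Our material is cord blood, which contains very few memory cells. We will therefore run the usual differential expression analysis on the conventional fractions. Extra CD20, CD21 and CD24 gates would only waste cells. Contamination findings vary between laboratories, so anyone extending this plan to older donors should check their own fractions.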